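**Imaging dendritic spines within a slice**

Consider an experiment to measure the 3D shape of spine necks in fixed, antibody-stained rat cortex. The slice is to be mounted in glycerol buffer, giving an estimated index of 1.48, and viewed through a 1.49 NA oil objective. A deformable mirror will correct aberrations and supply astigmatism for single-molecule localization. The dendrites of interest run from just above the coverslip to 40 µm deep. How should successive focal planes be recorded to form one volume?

Each plane needs adaptive correction plus an amount of astigmatism chosen for its depth. A molecule's z position is read from the difference between its image's x and y widths, and the error is approximately

axial error ≈ uncertainty in width difference ÷ slope of width difference against z.

With a fixed amplitude, spots lose their ellipticity tens of micrometres into the slice. The slope falls, and adjacent planes can no longer be stitched. This happens despite the correction and the close match between sample and oil, probably because higher-order spherical aberration remains. Spine necks can therefore look sharp laterally while their heights are poorly determined. Calibrating again at depth may remove bias, but the slope stays shallow.

To preserve the slope, simulate the point spread function at each imaging depth for the objective and medium in use. Find the amplitude that keeps the simulated calibration curve constant, which will be larger for deeper planes. During acquisition, correct each plane, add its calculated amplitude, and merge the resulting localizations into a single volume.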